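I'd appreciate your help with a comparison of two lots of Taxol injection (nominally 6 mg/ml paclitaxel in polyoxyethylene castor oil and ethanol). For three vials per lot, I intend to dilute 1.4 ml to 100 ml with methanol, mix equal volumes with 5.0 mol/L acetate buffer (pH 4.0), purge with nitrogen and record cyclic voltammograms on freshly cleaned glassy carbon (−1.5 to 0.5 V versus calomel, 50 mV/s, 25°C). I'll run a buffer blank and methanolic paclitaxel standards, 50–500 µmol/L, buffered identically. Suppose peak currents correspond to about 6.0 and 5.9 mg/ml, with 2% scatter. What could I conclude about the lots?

Let's check the dilution first. We get about 98 µmol/L in methanol, within the standards' range, and both are then halved with buffer.

Next, our samples contain roughly 4 mg/ml of castor oil surfactant that the standards lack. It could coat the electrode, slow diffusion or add background current. However, half-methanol weakens adsorption and micelle formation, and both lots carry the same vehicle, so proportional suppression largely cancels. A large bias would also have to land both results on the label value by coincidence. That seems unlikely, provided the peak matches the standards' concentration-dependent peak, though a vehicle blank and spike recovery would be needed to certify absolute content.

We should also ask what the peak distinguishes. Close relatives such as 7-epipaclitaxel would probably respond similarly, so we couldn't exclude degradation without HPLC.

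Finally, the gap is 1.7%. With 2% scatter and three vials each, its standard error is about 1.6%, giving a 95% interval of roughly ±4.5 percentage points.

We can conclude that the lots show no detectable difference in apparent paclitaxel content and that both are consistent with the nominal 6 mg/ml. A 10% difference is unlikely, but one of a few percent remains possible.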